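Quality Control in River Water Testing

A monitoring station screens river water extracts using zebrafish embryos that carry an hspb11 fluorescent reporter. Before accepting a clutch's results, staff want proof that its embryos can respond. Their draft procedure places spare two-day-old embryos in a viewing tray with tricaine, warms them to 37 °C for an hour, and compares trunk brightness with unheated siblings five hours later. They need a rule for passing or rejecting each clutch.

As drafted, this check would reject good clutches. Mild warming seems to induce the reporter by making muscles work harder, and anesthesia during that hour removes the response. Let embryos move throughout heating and extract exposure, reserving tricaine for photography. Pass a clutch when mean heated fluorescence divided by mean unheated fluorescence exceeds one by more than normal control variation. Because the supporting evidence covers few conditions, first validate the check using both temperatures with and without tricaine, at 20–30 embryos each. Only the unanesthetized pair should differ.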